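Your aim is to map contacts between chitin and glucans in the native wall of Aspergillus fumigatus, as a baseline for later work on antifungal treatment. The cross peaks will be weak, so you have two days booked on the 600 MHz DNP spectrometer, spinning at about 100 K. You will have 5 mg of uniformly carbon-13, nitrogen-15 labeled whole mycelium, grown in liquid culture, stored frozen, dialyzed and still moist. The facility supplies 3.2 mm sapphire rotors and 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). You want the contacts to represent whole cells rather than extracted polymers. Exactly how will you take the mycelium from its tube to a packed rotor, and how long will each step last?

I have 5 mg of moist mycelium and weak cross peaks, so the two days depend on getting AMUPol close to most of the wall. Simply stirring in the radical solution works for fine powders and dispersed cells, whose surfaces are immediately exposed. Liquid-grown Aspergillus, however, forms tangled clumps, and this solvent is viscous. Diffusion through a clump could take hours, so brief mixing risks leaving a watery, poorly polarized interior.

A long soak would help penetration, but would also give cellular reductants time to destroy the radical. Freezing and dialysis have probably removed much of that reducing capacity, making minutes of contact acceptable, though I would not rely on it overnight. Gentle wet grinding should open the clumps and work solution between the hyphae much faster.

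Would that compromise native contacts? Light hand pressure may break some hyphae, but the contacts span less than a nanometer within a crosslinked wall. I am neither dissolving polymers nor selecting a fraction, so I expect them to survive. A few microliters of retained water should not spoil the glass, and the glycerol's natural carbon-13 should contribute little to correlations from uniformly labeled material.

I would thaw the mycelium on ice for ten minutes if frozen, blot it for thirty seconds, and transfer it to a small chilled agate mortar. I would add all 50 µL of AMUPol solution and grind gently for ten to fifteen minutes, until it forms an evenly wetted paste. I would then spend five minutes transferring all the solids into the sapphire rotor, one minute spinning them down, and two minutes removing excess liquid and capping, before inserting it straight into the cold probe. My one check would be a ten-minute comparison of carbohydrate signals with microwaves on and off before starting the long acquisition. I am fairly confident this will preserve the contacts and polarize well, though the timings are judgments.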